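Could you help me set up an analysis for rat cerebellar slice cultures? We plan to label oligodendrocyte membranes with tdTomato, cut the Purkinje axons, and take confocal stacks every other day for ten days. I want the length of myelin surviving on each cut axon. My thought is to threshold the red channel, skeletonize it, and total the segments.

Check between the segments before totaling them, since undetected membrane will be scored as loss. In mouse cortex, axonless sheaths can look fragmented, and limited evidence suggests confocal can miss dim connections.

Rescan a few fragmented sheaths in spare cultures with more power or averaging. Count thin strands that exceed background and follow the sheath in individual optical sections, even if your threshold rejects them. If you find any, use those settings from baseline. If not, try two-photon on those sheaths, and switch only for a meaningful gain in length.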